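When is an untreated cell already disturbed? Simply replating MC3T3-E1 bone precursor cells turns on Xbp1 splicing, a stress signal, for hours, possibly through membrane tension as they spread. Same-day controls therefore start high and may conceal a drug's effect.

Similarly, researchers stall ribosomes with drugs to preserve their contacts with a regulatory protein. Harsh treatment can reduce the contact signal instead, probably because cells respond by halting translation initiation. Both preparations alter the state that they were meant to reveal.

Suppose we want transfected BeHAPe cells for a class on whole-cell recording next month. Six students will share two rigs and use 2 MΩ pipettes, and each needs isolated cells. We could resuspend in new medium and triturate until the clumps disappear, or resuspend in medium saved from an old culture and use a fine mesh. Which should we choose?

Both routes disturb living cells before use, and cells respond to disturbance.

| Case | Handling | Misreading |
|---|---|---|
| Bone precursors | Replating | High resting stress |
| Ribosomes | Harsh stalling | Little association |
| Class | Dispersal | Poor student technique |

The analogy raises the question, but only experience with this line settles it. Fresh medium and shear promote BeHAPe blebs that can prevent seals, so choose the second route. The benefit is partial, and the evidence qualitative.

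- Culture confluent cells for another week, then filter their medium at 0.22 µm.
- The day before class, lift with Versene and resuspend in this conditioned medium.
- Pass through 10 µm mesh, pipetting sparingly, and plate thinly in the same medium.
- Give each student separate dishes, each used within about 30 minutes of entering bath solution.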